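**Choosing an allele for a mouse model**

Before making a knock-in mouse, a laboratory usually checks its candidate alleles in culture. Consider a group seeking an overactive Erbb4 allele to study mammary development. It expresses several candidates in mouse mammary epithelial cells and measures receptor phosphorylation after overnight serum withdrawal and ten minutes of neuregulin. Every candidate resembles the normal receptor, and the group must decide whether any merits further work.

Discarding these alleles would be premature. The immediate response to ligand can conceal an activating effect that becomes visible when cells spend days short of growth factors. Phosphorylation should therefore be measured in the deprived cultures used to judge proliferation.

In human MCF10A cells, this means eight days without EGF in 10% serum. That schedule has a narrow evidence base and may not transfer to mouse cells. The duration is best chosen by following a known activator, such as human S303F, and its wild-type counterpart through a deprivation time course.

Early-passage candidate lines with confirmed expression are then deprived for that interval, alongside wild-type, vector and activating controls. Each is grown both without neuregulin-1β and with a continuous 50 ng/mL. The phospho/total ERBB4 ratio is divided by the corresponding wild-type ratio, and total receptor and growth are recorded as well.

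Alleles with reproducibly raised phosphorylation, preferably with extra growth, go forward. Negative findings require a working positive control and confirmation in a second cell model.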